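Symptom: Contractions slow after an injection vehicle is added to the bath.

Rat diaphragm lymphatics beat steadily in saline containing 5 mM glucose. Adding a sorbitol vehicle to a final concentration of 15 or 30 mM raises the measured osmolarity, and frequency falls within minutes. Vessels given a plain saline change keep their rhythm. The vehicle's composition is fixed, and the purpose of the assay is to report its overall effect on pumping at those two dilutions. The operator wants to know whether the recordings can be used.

The usual approach is to compare treated vessels with their own baselines and with untreated controls. Its flaw is that it cannot separate an osmotic response from an action of the solute itself. That matters when sorbitol is meant to stand in for osmolarity, because it can slow these vessels by a fifth to a half even when osmolarity stays constant. Such experiments need mannitol, a non-suppressive glucose level and a total mannitol exposure of no more than about 20 minutes.

Here, however, the sorbitol vehicle is the thing being tested. Any slowing it causes, by either route, belongs in the answer, and replacing it with mannitol would test a different product. Suppression by high glucose is also no concern at 5 mM. Keep the recordings and analyze them normally.

1. Confirm from the run notes that temperature, pH and flow were alike in treated and control baths, and that adding the vehicle did not appreciably dilute the salts.

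2. Count contractions during the last 5 minutes before the addition, and divide by five to obtain each vessel's baseline rate. Apply the same stability criteria to every group.

3. Count contractions in each subsequent minute. Retain vessels that stop beating, entering their frequency as zero.

4. Calculate the percentage change as 100 × (frequency − baseline) / baseline.

5. Subtract the mean percentage change in the saline controls at the matching time. This accounts for drift and for the disturbance of changing the bath.

6. Summarize the largest and final changes at each dilution, with confidence intervals. Average vessels from the same rat within each treatment so that they are not counted as independent animals.

7. Report the result as the net effect of the vehicle, stating the sorbitol concentration, measured osmolarity and exposure time alongside it.

No change of solute or repeat experiment is needed to answer this question.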